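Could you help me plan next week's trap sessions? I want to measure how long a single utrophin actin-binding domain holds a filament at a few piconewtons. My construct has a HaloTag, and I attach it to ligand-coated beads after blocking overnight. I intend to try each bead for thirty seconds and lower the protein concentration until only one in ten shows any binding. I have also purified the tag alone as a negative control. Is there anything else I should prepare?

Prepare one more batch, omitting only the ligand. Block it, add the whole utrophin fusion, and wash and test it like the rest. Such beads can bind once, probably through protein that sticks to the blocking layer until force strips it away. Your tag control lacks the actin-binding domain and would miss this. The evidence is qualitative and comes from one protein, so see what your own batch does.

Then proceed as follows.

1. Define an active bead as one giving at least two separate loaded events. Ligand-free beads should almost never qualify. Otherwise, wash more thoroughly or raise the threshold.

2. Reconsider the thirty seconds. Measure the event rate k on repeat binders and choose a time T that makes the miss probability, exp(−kT)(1 + kT), small. At three events per minute, allow two minutes of verified contact.

3. Dilute to about 10% active. Tally single-event beads separately, leaving them in the total.

4. Use lifetimes only from active beads that release in one step throughout tens of events. A lone event may have ended early because its anchor failed.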